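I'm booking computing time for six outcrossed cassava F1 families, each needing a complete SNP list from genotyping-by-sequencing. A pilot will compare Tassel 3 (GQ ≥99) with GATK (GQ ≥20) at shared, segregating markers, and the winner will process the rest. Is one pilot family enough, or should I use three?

However often you repeat it, this pilot omits the cases where nothing should be found. When every mismatch registers as new, those plentiful cases supply false events. In daily images of developing cortex, for instance, existing presynaptic spots that shift position get counted as newly formed.

Here, miscalled heterozygotes make invariant sites look like new SNPs. Three families could all endorse a caller that inflates your lists.

Tassel 3 can match GATK at segregating markers yet produce roughly thirtyfold more spurious SNPs at your settings, though your ratio may differ. Begin with one family, and score everything. Form Mendelian classes using heterozygosity boundaries of 0.2 and 0.8, separating the middle at minor allele frequency 0.37. Count errors per class, treating all minor-allele calls in the lowest as false. Book time for several GQ cutoffs, so you can compare at matched mappable yield.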